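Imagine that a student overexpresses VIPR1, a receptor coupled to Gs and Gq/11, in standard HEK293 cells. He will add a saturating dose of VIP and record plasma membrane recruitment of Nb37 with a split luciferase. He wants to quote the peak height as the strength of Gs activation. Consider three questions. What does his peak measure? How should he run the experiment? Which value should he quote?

1. The receptor's second partner, Gq/11, is the detail that matters. It contributes to the surface Nb37 signal in these cells, so the untreated peak can exaggerate Gs activation.

2. He should inhibit Gq/11 with 1 µM YM-254890, applied for 30 minutes at 37 °C before stimulation and maintained during recording. Parallel wells receive 0.1% DMSO, revealing how much the inhibitor changes the trace.

3. Although the treatment also removes any true Gq/11 effect on Gs, he should show both traces and quote the inhibited peak as his Gs estimate.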